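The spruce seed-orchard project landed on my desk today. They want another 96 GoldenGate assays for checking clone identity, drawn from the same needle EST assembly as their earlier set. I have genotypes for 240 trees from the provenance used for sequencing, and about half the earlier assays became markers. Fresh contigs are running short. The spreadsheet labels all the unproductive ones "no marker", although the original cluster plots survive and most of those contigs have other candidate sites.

The usual move would be to treat every "no marker" contig alike, but that label hides two very different prospects. If the assay failed, an intron or variant probably disrupted an oligo, and another site should do about as well as a fresh contig. If it worked and was monomorphic, the reads themselves are suspect, and they may be all that supports the next site.

My first job is therefore to reopen the plots and separate those outcomes, setting aside likely paralogues with heterozygosity over about 0.9. Then I will fill the order from fresh and failed contigs together, moving away from the old oligo positions. I should need about two assays per marker there, against three on monomorphic contigs, which go last even with excellent design scores.

With 240 trees of the right provenance, poor sampling is an unlikely excuse for monomorphism. Still, these costs are loosely established and may differ in spruce. I will keep the history labels and check success and polymorphism rates, with binomial intervals, when the plates return.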